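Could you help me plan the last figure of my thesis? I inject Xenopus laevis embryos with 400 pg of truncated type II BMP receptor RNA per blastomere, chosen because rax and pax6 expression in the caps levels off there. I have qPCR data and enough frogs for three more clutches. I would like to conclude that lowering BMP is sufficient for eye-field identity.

First find out whether 400 pg also silences Activin/Nodal signaling. This construct can suppress Smad2 before BMP is fully blocked, and that combination encourages retinal fate, so your plateau cannot establish sufficiency.

1. In each clutch, inject 0, 30, 60, 125, 250 and 400 pg per cell.
2. Harvest at stage 15 with phosphatase inhibitors. Run 20–75 µg of protein, probing phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control.
3. Express each phospho-Smad/loading ratio as a fraction of its sibling control. Totals should hold steady.
4. Most importantly, reject every dose that takes phospho-Smad2 below the control range. Keep the strongest remaining dose, even if BMP blockade is incomplete. You may have none left, in which case try another inhibitor or write "dual inhibition."
5. Repeat your qPCR with control, receptor, 100 µM SB431542 and both together.

Reports on this cross-inhibition are mixed, so let your blots decide. If your thesis proposes work outside caps, include cultures with and without Activin/Nodal inhibition, since sustained double blockade can reduce eye-field transcripts in adherent human embryonic stem cells.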